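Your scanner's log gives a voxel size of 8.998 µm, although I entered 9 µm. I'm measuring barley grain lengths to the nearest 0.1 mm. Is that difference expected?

Yes, that's expected, and it won't affect your measurements. The scanner calculates voxel size from the detector pixel size and the actual source, sample and detector positions, so the logged value often differs slightly from the one you request.

The difference is about 0.02%, or roughly 0.002 mm on a 10 mm grain, which is far below the 0.1 mm you're reporting.

Use 8.998 µm in your analysis, and check that your software has picked it up, since TIFF stacks can lose their scale on import. Anything you've already measured using 9 µm can stand.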